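A label fixes only some of a material's properties. The rest can change with the source, and a routine check may not notice.

One lot of the respiration inhibitor antimycin A can stop heart-derived cells dividing while others hardly slow them. All raise the same stress marker, and nobody knows what distinguishes them. Repeating the experiment from one vial only repeats that vial's behaviour.

Powders sold as fucoidan, a seaweed polysaccharide, sometimes contain none that can be detected. They can still show a believable molecular weight, so the effects of other substances are credited to fucoidan. In both cases, the material passes a test that is blind to the difference that matters.

Exercise.

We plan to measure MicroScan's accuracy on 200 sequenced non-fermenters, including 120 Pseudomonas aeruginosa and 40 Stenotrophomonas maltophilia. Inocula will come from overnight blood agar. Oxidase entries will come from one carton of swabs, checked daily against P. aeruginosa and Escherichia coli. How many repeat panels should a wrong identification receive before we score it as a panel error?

Solution. No number is enough while every repeat draws on that carton. It corresponds to the single vial, and the daily controls to the reassuring marker or molecular weight, since they say nothing about borderline species. Swab errors would recur and be scored against the panel. If a quarter of the S. maltophilia were affected, apparent accuracy would fall by five percentage points.

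This species' oxidase reading can depend on the product, and one positive entry can make MicroScan report another non-fermenter. Unlike fucoidan, there is no known ingredient to assay, so compare performance. Test two manufacturers' products on both controls and at least ten confirmed S. maltophilia from outside the benchmark. Agree in advance that the product reading these negative, while detecting the positive control, decides disputes. Confirm all swab positives with the second product, retaining those that agree. Before repeating any panel, recalculate its biotype with the verified entry and original wells, and report oxidase-driven errors separately.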